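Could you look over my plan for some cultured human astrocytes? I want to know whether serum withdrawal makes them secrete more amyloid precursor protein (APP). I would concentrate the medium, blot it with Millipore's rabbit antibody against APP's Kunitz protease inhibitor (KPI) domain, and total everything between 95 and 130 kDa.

Check band alignment before totaling. In human frontal cortex detergent extracts, this antibody detects an unidentified band near 100 kDa besides APP near 120 kDa. Whether media contain it is unsettled, but it would inflate your total.

Probe one or two samples with anti-KPI and IBL antibodies against the cleaved forms sAPPα and sAPPβ, keeping the two rabbit antibodies on separate lanes. Report KPI signal matching either IBL upper band as pooled KPI-containing APP, and measure anything unmatched separately. Since full-length APP can also carry KPI, base your secretion measurement on the IBL antibodies.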